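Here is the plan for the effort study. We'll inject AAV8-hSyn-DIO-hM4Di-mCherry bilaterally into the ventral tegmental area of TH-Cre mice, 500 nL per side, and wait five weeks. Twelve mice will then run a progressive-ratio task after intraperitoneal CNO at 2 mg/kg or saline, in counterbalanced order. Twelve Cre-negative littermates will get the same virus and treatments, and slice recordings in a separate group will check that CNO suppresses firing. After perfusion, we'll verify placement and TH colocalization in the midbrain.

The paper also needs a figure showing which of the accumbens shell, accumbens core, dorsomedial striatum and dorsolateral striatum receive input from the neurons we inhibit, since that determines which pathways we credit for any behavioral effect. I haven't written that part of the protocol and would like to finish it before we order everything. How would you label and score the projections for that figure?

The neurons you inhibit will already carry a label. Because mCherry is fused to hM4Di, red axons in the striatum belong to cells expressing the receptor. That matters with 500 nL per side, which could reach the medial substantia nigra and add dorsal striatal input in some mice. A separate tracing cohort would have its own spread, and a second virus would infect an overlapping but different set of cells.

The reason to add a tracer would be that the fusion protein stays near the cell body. Even a partial version of that problem would matter. A receptor can enter some axons well and remain scarce in others, and an antibody can only amplify what is there. Since intraperitoneal CNO inhibits the cell body, a branch with no detectable receptor could still lose its output. Scoring mCherry thus risks excluding a pathway that contributes to the change in effort.

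I would order a Cre-dependent, cell-filling GFP in AAV8 with the same promoter and mix it with the receptor virus, keeping the total at 500 nL. Sharing an injection gives the two a similar spread, nigral spillover included, and counting double-labeled midbrain cells will show whether the populations overlap closely enough.

For the figure, stain both tags at three or four matched coronal levels, outline the four regions from landmarks, and score the area covered by GFP fibers blind and at fixed settings. Show mCherry alongside as receptor location. Wherever GFP extends further, count that wider territory among the pathways that may have been inhibited.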